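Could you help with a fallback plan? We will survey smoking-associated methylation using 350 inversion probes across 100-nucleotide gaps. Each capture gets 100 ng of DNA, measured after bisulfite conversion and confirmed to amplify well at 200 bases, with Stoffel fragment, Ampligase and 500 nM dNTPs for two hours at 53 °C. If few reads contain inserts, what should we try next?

Bisulfite damage is the usual suspect, but your DNA is sufficient and amplifies over more than the length you need.

I would look at the ingredient that drives product formation, since you have only one level of it and will be tempted to add more. A process pushed past its optimum can lose more to side effects than it gains in speed. Bacterial geneticists meet this when they deliver DNA by mating: too many donor cells engage each recipient repeatedly, killing cells that would have been edited.

Your equivalent of donor excess may be the dNTPs, although the resemblance is only one of pattern. Correct circles compete with empty and chimeric ones, and faster synthesis may favour the wrong kinds. If you diagnosed starvation from the enzyme's Km, you could add more, fail again and abandon a workable panel.

Try going down, because extra dNTP can cost inserts in this method. Use 5–50 nM and extend the fill to 16 hours at 50 °C. Not every lab finds this, so include 500 nM under the same conditions and sequence them together. If excess is responsible, the insert fraction should rise at the lower doses. Among those that do well, keep whichever covers most targets, and expect only around half of your probes to be usable without balancing.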